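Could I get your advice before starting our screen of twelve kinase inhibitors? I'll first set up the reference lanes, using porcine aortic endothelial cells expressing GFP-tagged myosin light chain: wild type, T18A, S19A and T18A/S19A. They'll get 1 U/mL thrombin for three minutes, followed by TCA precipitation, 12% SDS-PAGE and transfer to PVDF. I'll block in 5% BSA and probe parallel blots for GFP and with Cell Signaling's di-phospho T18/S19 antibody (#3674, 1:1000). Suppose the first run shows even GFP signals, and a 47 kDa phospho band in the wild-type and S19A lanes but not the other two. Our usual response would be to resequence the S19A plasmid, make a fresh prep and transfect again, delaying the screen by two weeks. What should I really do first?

Resequencing assumes that a true S19A protein cannot give this band, so let's see whether that holds. Even GFP signals argue against unequal expression or loading. Endogenous light chain runs near 20 kDa, well away from our 47 kDa fusion, and an unrelated protein should appear in all four lanes. The blank double mutant also argues against recognition of GFP or of phosphorylation elsewhere on the fusion.

A wild-type plasmid in the S19A tube would explain the pattern, so we cannot dismiss that. But S19A is only a negative control if the antibody strictly needs both phosphates. It still has threonine 18, which can be phosphorylated even though serine 19 is normally the preferred site. Both positive lanes retain T18, and both negative lanes lack it. That is just what we would see if phospho-T18 were enough for the antibody, with every plasmid correct. A fresh prep would then return the same band two weeks later.

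We can separate these explanations by counting phosphates. On a Phos-tag gel, stimulated wild type should resolve into unphosphorylated, singly and doubly phosphorylated forms. A true S19A should lack the doubly phosphorylated form, and the antibody should recognize its singly phosphorylated band. A mixed-up plasmid should instead reproduce the wild-type pattern. Alanine is not the same as unphosphorylated serine, so binding to the mutant would not prove binding to native protein phosphorylated only at T18. It would, however, raise the risk that our screen misses a selective loss of S19 phosphate.

So we should first run the remaining four samples on Phos-tag gels and probe for GFP and with #3674, which takes about two days. I favor antibody recognition of phospho-T18 with fair confidence, though it is still an inference. If that is confirmed, we start the screen and describe the signal as dependent on T18 phosphorylation. We go back to the plasmid only if S19A looks like wild type.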